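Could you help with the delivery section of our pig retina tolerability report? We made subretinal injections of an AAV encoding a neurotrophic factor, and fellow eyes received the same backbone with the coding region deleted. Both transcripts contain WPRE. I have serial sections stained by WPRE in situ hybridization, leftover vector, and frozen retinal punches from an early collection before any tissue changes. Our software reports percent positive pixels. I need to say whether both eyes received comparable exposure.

A quick pixel count could wrongly declare the control eyes underdosed. Transcripts without an open reading frame tend to give faint puncta, whereas coding transcripts fill cells, probably because the RNAs are retained or degraded differently. Expect that contrast even with equal delivery.

First, confirm both doses by droplet digital PCR on the leftover vector. Then use pilot sections and uninjected retina to set detection so that solitary puncta count. Record the cellular pattern under high magnification with a nuclear stain.

Next, trace the whole stretch of retina containing labeled cells in each section. Sum its area within the intended treatment zone and divide by that zone's total area. Report this coverage, and investigate eyes with missing or misplaced label.

Base the quantitative exposure claim on vector DNA in location-matched early punches. That matters here because the expectation comes from limited work in brain and needs checking in retina.

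Don't exclude eyes by a shared brightness cutoff, scale tolerability findings to signal, or increase the control dose to match it. Extra null vector may itself cause gliosis.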